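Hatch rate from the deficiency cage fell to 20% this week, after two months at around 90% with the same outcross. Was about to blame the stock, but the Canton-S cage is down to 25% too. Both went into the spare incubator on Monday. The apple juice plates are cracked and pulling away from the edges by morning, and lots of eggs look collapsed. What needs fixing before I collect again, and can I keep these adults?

Your eggs are almost certainly drying out in the spare incubator. Cracked, shrinking plates and collapsed eggs point to low humidity or strong airflow, and the Canton-S result clears the stock.

Move the cages back if you can. Otherwise, put a wide tray of water in the spare, aim for 60 to 70% relative humidity and keep the cages away from the fan. A loosely closed plastic box lined with wet paper towels also works. Leave a hygrometer and a min/max thermometer beside them overnight, because the incubator may also be running above 25°C. Use fresh, thicker plates with moist yeast paste, and age collected plates in a humid box.

Keep the adults. Give them a day or two to recover with fresh yeast, then line up 100 eggs per cage and score hatching after 30 to 36 hours at 25°C. You should be back near 90%.

If the eggs now stay plump but still fail to hatch, suspect overheating, since a few days at around 30°C or above can sterilize males. Fertility often returns, but setting up new cages with young flies is quicker. Either way, leave embryos collected since Monday out of any measurements.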